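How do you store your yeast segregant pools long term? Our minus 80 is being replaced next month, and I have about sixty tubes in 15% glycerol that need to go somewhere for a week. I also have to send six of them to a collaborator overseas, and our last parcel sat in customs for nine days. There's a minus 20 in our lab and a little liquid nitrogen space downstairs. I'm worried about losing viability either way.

Pools in 15% glycerol keep for years at minus 80, so borrow space in another lab's for the week. Sixty tubes fit in one box. Move them on dry ice, and bring them back once the new freezer has held temperature for a day or two. Liquid nitrogen is a good second choice, using cryovials in the vapour phase. Avoid the minus 20, where uneven survival could shift allele frequencies.

For the collaborator, I'd ship at ambient temperature, since dry ice is unlikely to last through nine days in customs. Spot a dense, generous sample of each pool onto sterile filter paper, dry it and seal it in sterile foil. They should recover the whole spot in YPD without picking colonies.

That suits recovering segregants, but drying and regrowth can change a pool's composition. If frequencies matter, send frozen aliquots with a courier that replenishes dry ice during customs holds, or simply send DNA if they only need to sequence. Keep the originals, and have the import paperwork agreed before dispatch.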